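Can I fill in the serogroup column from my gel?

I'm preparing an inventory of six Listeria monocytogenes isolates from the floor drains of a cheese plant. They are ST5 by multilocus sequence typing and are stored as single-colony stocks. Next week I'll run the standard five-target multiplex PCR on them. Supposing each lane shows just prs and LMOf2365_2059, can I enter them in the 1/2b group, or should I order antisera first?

Yes, enter them in the 1/2b group. That band pattern needs confirming when it is your only evidence, or when the genotype is unfamiliar, because 4b strains of ST782 and some 1/2a strains produce it too. Their marker genes don't match their antigens. Your isolates, though, are ST5, so a method independent of the multiplex has already placed them in an established 1/2b clone. The usual key applies, and you have no need for antisera or further sequencing. Run your normal controls and record the profile alongside the sequence type.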